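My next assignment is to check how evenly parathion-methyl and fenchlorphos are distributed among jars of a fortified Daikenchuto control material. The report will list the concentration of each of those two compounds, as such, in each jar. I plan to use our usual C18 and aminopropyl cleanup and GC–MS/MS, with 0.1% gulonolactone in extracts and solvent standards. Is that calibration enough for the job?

These names make me pause, because their oxons are troublesome in exactly this procedure. Paraoxon-methyl and fenchlorphos oxon show only about half their real concentration against protected solvent standards. That matters whenever someone reports either oxon, or adds it to its parent for comparison with a residue limit.

My report does neither. It gives parathion-methyl and fenchlorphos themselves, and both recover acceptably with this cleanup and calibration. No oxon measurement enters a jar's value or the comparison between jars, so the low oxon response has no route into my answer. I have no reason to develop standards in blank extract or run standard additions.

I'll make the normal solvent curve with gulonolactone, and include the routine blank and recovery control. I'll extract replicate portions from each jar and randomize the injection order so that drift doesn't resemble a difference between jars. Then I'll read both parents from the solvent curve and compare the variation between jars with the variation within them.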